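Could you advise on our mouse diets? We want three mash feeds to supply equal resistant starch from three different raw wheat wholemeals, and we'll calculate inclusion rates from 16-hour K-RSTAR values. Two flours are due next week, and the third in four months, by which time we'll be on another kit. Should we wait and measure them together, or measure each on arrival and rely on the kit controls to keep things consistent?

Your third flour would meet another kit, and possibly another pancreatic α-amylase lot. That change alone can double a raw wholemeal reading, which would lead you to add half as much of that flour. Kit controls, like purified high-amylose bread wheat starch, can look normal throughout.

Using two lots would first require showing that they agree on all three wholemeals and a kit control, each in triplicate. It is simpler to wait. Assay the three together with one lot, record its number and formulate the diets from those values.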